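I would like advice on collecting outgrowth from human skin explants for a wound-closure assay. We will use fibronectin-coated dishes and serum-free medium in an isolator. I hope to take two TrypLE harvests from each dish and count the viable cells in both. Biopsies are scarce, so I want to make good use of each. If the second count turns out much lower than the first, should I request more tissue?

Your second outgrowth will have to attach to a dish that has already been treated with enzyme, with no serum in the medium. Human atrial explants grown on fibronectin in an isolator yield very little under those circumstances, although cells can still be emerging. Recoating gives them a robust second harvest. Whether skin behaves likewise is not established, so treat recoating as something to test if your counts drop.

A low count alone cannot separate spent tissue from cells that fail to stick. Look for aggregates or bare plastic, and suspect adhesion before throwing the fragments out.

Then share the next biopsy equally among replicate dishes and take the first harvest as usual. Give half of them 10 µg/mL fibronectin in saline for 30 minutes, followed by complete serum-free medium in place of that solution. Give the others medium only. Collect from all of them after an identical interval and compare viable cell numbers.

If your second harvests hold up unaided, carry on refeeding. If they drop, run this comparison before increasing your tissue request.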